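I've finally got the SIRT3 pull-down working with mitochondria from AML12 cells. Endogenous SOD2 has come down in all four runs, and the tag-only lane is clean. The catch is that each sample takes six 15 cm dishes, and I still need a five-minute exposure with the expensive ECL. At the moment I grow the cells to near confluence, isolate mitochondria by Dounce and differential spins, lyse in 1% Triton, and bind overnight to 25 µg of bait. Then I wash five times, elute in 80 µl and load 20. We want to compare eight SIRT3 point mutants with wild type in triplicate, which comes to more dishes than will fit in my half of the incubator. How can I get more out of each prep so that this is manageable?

Start by loading the three quarters of each eluate you're leaving behind. Elute drained beads in 25 µl of hot 2× sample buffer and load everything. That should give your current signal from 1.5 dishes.

Next, run each replicate separately, splitting one pooled lysate across wild type, eight mutants and the tag control. That's about 15 dishes per round. You can also stockpile snap-frozen mitochondrial pellets at −80°C, after checking one against fresh.

For more yield, re-Dounce the first low-speed pellet, which usually holds unbroken cells, and pool the supernatants. Try one dish as whole-cell lysate too, since skipping isolation avoids its losses.

Giving cells 10 mM nicotinamide for 24 hours before harvest might improve capture by keeping SOD2 acetylated. Pilot it beside untreated cells, and adopt it only if recovery relative to input rises.

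Before committing, test wild type with 0.5, 1 and 2 dishes' worth, and pick an amount that leaves weaker mutants measurable.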